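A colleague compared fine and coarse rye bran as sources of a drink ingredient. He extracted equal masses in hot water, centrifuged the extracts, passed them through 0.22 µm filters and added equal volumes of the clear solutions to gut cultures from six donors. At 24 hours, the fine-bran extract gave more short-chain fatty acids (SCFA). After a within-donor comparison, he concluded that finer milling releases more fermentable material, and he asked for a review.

His reading is sound. The question to ask of a milling comparison is whether the cultures contained different particles. When they do, the solids themselves can modestly increase SCFA, with finer ones doing more, even after a day in 5% glucose. Crediting nutrient access then calls for inert beads of several sizes and masses in medium containing fermentable carbon. That effect is inconsistent across laboratories, so anyone culturing solids should check it locally.

Here the bran was spun down and filtered out before inoculation. Both sets of cultures received only dissolved material, and neither had bran surfaces to colonise. Milling could affect the outcome only through what entered the water. A bead series would control for something these tubes never contained.

He should keep the ordinary analysis, SCFA ~ extract + (1 | donor), and report the fine-minus-coarse difference with its confidence interval. Because he used equal bran masses and extract volumes, the comparison answers his practical question. The write-up can go ahead, stating that finer bran gives an extract supporting more fermentation under these extraction conditions.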